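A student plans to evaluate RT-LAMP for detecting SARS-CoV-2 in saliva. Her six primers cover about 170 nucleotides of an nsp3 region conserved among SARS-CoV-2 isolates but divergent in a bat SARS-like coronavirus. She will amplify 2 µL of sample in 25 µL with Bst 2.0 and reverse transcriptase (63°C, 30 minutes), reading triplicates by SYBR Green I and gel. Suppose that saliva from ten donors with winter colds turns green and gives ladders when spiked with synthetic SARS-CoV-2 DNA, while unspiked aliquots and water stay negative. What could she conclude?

I first wonder whether the primers could amplify another coronavirus, such as MERS virus or murine hepatitis virus. For that to happen, six primers recognising eight sites would need to find enough matching sequence, in the right order and spacing, at 63°C. LAMP tolerates a few mismatches, but this region already diverges in a bat SARS-like virus, and those other viruses are much more distant relatives. Cross-reaction is therefore very unlikely. The negative unspiked aliquots agree with that, although I don't know which viruses caused the ten colds, so they do not amount to a test against any named virus.

SYBR Green responds to any double-stranded DNA, so I also consider primer-derived products or carried-over amplicon, both of which can give ladders. To explain these results, they would have to appear in the spiked tubes while sparing the same saliva unspiked and the water. That is implausible, and the added template is the evident cause.

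The spike itself sets the scope of the claim. DNA needs neither reverse transcription nor release from a virion, and salivary RNases do not destroy it. Those steps could substantially affect sensitivity with real specimens, but they do not undermine what she has shown about the primers and amplification in saliva.

She can conclude that the assay detects the SARS-CoV-2 target sequence in saliva within 30 minutes at the concentration spiked, that 2 µL of these samples does not prevent amplification, and that none of the ten donors' saliva gave a false positive. I would report that as a sound proof of principle using a DNA template. To claim detection of the virus itself, she would next dilute inactivated virus into saliva to establish a detection limit, then test specimens confirmed by RT-qPCR.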